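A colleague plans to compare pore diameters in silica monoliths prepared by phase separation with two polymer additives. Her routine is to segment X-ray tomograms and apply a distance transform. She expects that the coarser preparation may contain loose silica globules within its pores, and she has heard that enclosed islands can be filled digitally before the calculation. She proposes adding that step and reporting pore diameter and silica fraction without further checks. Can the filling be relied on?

The usual calculation doubles the greatest distance to solid, and its flaw is that a globule counts as much as a wall. Without correction, a central globule of diameter d in a spherical pore of diameter D gives (D − d)/2. Even perfectly segmented data could therefore make the coarser monolith look finer.

Filling is a reasonable thing to attempt, but it has yet to earn her trust on these samples. It misses globules cut by the scan boundary, and those touching a wall are not enclosed either.

She should first examine the coarsest volumes from both preparations, following apparent islands between slices to exclude struts. If islands exist, she should relabel those wholly surrounded in 3D as pore, working on duplicate masks and treating both preparations identically. She should then rerun the transform and compare it with manual wall-to-wall measurements, including globule-free controls. Silica fraction must come from the original masks.

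I recommend using the filled diameters if they agree, and otherwise reporting separately marked manual estimates for the affected pores.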